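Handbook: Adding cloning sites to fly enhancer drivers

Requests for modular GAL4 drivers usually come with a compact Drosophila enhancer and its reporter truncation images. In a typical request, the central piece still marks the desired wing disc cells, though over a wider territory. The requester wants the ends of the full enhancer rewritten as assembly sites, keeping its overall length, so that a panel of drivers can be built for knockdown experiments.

1. Hold the panel order until the rewritten enhancer is tested. Truncations show what happens when the ends are absent. Overwriting them creates different junctions and spacing, and can abolish expression even though the center works alone.

2. Compare target and surrounding cells separately. A wider territory means that the center is not equivalent to the enhancer, and using it alone could cause knockdown in unwanted cells.

3. Prefer assembly sites outside the shortest fragment that retains specificity. This preserves functional edges that an alignment may miss.

4. If the ends must change, test the exact proposed replacements on the left, right and both sides, alongside matching deletions. Too little is known to predict whether they will agree.

5. Confirm any silence in several independent, marker-positive lines beside the intact enhancer. Try another replacement and intermediate truncations before blaming a new repressor site, especially if either end alone silences expression.

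6. Build the panel from a design with verified strength and pattern. A silent driver would make every knockdown look harmless.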